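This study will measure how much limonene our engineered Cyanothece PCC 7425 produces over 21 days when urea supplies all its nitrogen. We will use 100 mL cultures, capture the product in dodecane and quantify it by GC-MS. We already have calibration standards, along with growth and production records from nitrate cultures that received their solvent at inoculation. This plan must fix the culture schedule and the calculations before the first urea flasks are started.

Let the urea cultures grow for 72 hours before adding dodecane, and verify solvent tolerance in the new medium. Our nitrate records cannot establish that tolerance, because an overlay that barely affects this strain on nitrate inhibits dilute cultures on urea. Little limonene is probably made in the first three days, whereas stunted early growth reduces production afterwards.

1. We will supplement nitrogen-free BG-11 to give 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Cells will be washed twice in nitrate-free medium, inoculated at an OD750 of 0.15 with 1 mM urea, and grown at 30°C under about 19 µmol photons/m²/s.
3. Three flasks will receive 20% (v/v) dodecane at 72 hours, three will receive it immediately, and three will receive none. Once added, it will stay on.
4. We will feed 1 mM urea about every four days. Single doses above 2 mM shorten healthy growth, and we will watch for yellowing around days 7 to 10.
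5. Matching nitrate flasks will receive 2 mM nitrate for each 1 mM urea, which equalizes nitrogen.
6. Each overlaid culture's growth will be divided by that of its overlay-free control in the same medium. A ratio clearly below one indicates solvent inhibition.
7. Titer will equal (overlay concentration × remaining overlay volume + product removed in earlier samples) ÷ culture volume.
8. We will adopt the timing with the highest titer, since yield per cell can conceal lost growth. If inhibition persists, we will try later addition or a denser inoculum.

For planning, nitrate typically gives 0.6–1.0 mg/L in two to three weeks, and urea should reach about half of that at best, even with the delay. The evidence for 72 hours is narrow and the mechanism is unknown, so our own flasks must establish the size of the gain.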